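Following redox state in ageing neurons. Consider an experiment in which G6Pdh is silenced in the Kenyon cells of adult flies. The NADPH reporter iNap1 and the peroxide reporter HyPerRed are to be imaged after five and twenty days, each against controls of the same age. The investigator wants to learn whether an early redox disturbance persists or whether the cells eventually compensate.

A late fall in HyperPerRed signal would look like compensation, but it could also mean that the reporter has gone dark. Both reporters remain measurable at five days. In older knockdown neurons, informal observations suggest that they lose all fluorescence while controls fade less. Simultaneous dimming is the warning sign, because oxidation lowers iNap1 under 405 nm excitation but raises HyPerRed.

Begin with a small twenty-day pilot of knockdown, control and sensorless brains at identical settings. Test iNap1 with 100 µM cumene hydroperoxide, then 40 µM NADPH, and HyPerRed with 600 µM H2O2, then 10 mM pyruvate. These doses work in digitonin-permeabilized larval eye discs and are a starting point for brains. Require a visible, responsive signal in each genotype at both ages.

Allocate other flies to a twenty-day stain for oxidized lipid, dividing 4-hydroxynonenal (antibody 1:100) by N-cadherin (1:10) in the calyx.

If the reporters pass, compare the two ages. If they fail, call those samples unmeasurable, move the second session earlier, and judge late damage from the stain.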